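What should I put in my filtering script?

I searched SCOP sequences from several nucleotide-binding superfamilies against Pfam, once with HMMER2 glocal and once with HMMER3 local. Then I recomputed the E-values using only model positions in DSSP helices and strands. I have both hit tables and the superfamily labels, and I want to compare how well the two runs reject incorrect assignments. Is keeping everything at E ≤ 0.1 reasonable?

Best answer: That is too lenient for either run, and unequally so. Expect something like half of HMMER2's reported wrong-superfamily hits to survive, and about four in five of HMMER3's. This surprises people, because dropping loop penalties sounds as though it should flatter glocal alignments most.

Use your labels to derive two thresholds. List every Pfam model belonging to each superfamily, usually several, and call hits to any other model negatives. Within each program, sort the negatives by recomputed E-value, smallest first. The tenth percentile is your cutoff for letting 10% through, and the first percentile is your cutoff for 1%.

For 10%, starting guesses are 3.5e-4 for HMMER2 glocal and 1e-6 for HMMER3 local. For 1%, try 1e-6 and 1e-9 respectively. Support for those values is narrow, so trust your own percentiles and verify them on superfamilies you set aside.

Then compare sensitivity at matched rates. Show the raw counts too, since HMMER2 can report so many more negatives that a lower passing percentage still means more wrong hits.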